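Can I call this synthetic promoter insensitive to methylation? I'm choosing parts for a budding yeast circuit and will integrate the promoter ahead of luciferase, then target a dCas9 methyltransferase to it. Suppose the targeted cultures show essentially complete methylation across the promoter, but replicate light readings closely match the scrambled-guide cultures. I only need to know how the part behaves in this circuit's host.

Dismissing that negative would mean importing a problem from a different assay. In agroinfiltrated Nicotiana benthamiana leaves, a reporter unmoved by a methyltransferase can still dim under demethylation, possibly because existing methylation saturates it or because the enzyme adds too little. Budding yeast has no native cytosine methylation, and your targeted promoter would be fully methylated, so neither explanation applies. You would already be comparing the two states you care about. Report no detectable effect of methylation in yeast and use the promoter in your circuit.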